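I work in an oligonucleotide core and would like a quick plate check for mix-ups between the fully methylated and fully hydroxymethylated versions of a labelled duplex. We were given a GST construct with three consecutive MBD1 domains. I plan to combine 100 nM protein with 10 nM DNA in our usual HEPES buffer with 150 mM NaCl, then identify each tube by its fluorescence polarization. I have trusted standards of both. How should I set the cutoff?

Change the buffer before choosing a cutoff. That construct barely distinguishes methylation states at 150 mM NaCl, so both products could pass as methylated. The extra domains seem to make it stick to DNA electrostatically, which more salt suppresses.

For your pair, try 300 mM NaCl and 0.5 µM protein in 20 mM HEPES, pH 7.4. If you also need to distinguish fully methylated from hemimethylated duplexes, start that comparison at 400 mM and 1.5 µM. Your DNA concentration is fine.

People have had mixed results, so let your standards decide. Run binding curves for both at several NaCl concentrations from 150 through at least 400 mM. Take the protein to several micromolar, as affinity falls with salt. Keep a condition with widely separated Kd values where the methylated standard still almost plateaus, and use protein near √(Kd1 × Kd2).

Check that a 0–100% mixing series is linear after 10–15 minutes. Then place the cutoff between the replicate ranges of the pure standards, and investigate any tube that reads in between.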